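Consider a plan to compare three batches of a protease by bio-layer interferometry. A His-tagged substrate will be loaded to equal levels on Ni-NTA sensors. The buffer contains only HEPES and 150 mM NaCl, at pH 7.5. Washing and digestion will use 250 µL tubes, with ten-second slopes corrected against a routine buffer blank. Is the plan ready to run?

A reversibly attached layer is being read in a large volume. Whether departing material is cleared or retained can govern a surface measurement, as in glucose electrodes that fade with reuse, possibly because product stays on their nickel.

For volume to matter much here, intact substrate must detach appreciably. Near pH 5.5 it does, because histidines become protonated and bind nickel poorly. Tubes then permit leaching that resembles cleavage, while 4 µL drops essentially stop it, probably by allowing rebinding.

At pH 7.5, however, the histidines are largely unprotonated, and this buffer has no chelator or competitor. These are ordinary conditions for Ni-NTA capture, so the plan is ready. Load, wash for 60 seconds in a tube, digest in a tube, and subtract the routine blank from each initial slope.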